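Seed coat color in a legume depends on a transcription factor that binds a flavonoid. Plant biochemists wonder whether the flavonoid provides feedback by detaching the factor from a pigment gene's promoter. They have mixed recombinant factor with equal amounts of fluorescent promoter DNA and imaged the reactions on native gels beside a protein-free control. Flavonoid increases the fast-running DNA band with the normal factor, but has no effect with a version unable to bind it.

Measure the discrete complex separately from insoluble DNA, scaling everything to the protein-free lane. Since input is fixed, input = free + complex + well + smear + missing. Any gain in free DNA must therefore equal the combined losses from the other four pools.

Detachment drains the complex. Preventing precipitation drains the well and missing pools. Both need flavonoid binding, so neither the fast band nor the mutant separates them.

It follows that detachment needs a shrinking complex, confirmed by titrations in centrifuged solution where Kd rises beyond replicate variation and any effect of a nonbinding analogue.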